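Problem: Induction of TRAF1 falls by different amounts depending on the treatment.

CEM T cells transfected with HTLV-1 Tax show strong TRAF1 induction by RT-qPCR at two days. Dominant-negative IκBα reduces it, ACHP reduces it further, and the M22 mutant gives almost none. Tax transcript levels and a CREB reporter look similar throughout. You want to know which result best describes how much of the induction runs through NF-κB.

Likely cause: The cultures may contain different amounts of Tax protein. NF-κB activity prolongs the life of Tax in T cells, and each of these interventions can deplete it. Even perfect agreement among them could therefore exaggerate the pathway's downstream role.

Your controls cannot exclude this. Protein can fall with little change in mRNA, including from EF-1α or LTR constructs, and CREB reporters can stay normal when Tax is low. Good mutant expression in 293T cells is no guarantee for T cells.

Remedy: Compare conditions at matched Tax protein.

1. Split each harvest for RNA and protein. Quantify Tax by western blot, confirming linearity with a lysate dilution series. If Tax is unchanged, this cause is excluded.
2. Measure Tax mRNA in those samples. A larger loss of protein than message suggests a post-transcriptional effect. A cycloheximide chase can test for faster decay.
3. Transfect uninhibited CEM cells with a descending series of wild-type plasmid, topped up to equal DNA with empty vector. Cover the Tax levels in your treated samples.
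4. Plot TRAF1 fold change against measured Tax protein. The curve may bend, so simply dividing induction by band intensity is unsafe.
5. Locate each treated or mutant sample's Tax level on the curve, then calculate retained induction as (observed fold change − 1)/(expected fold change − 1).
6. Interpret values close to one as explainable by Tax loss, and much smaller values as support for an additional NF-κB role. Draw no conclusion where the curve predicts almost no induction.
7. Run a short ACHP time course. Nascent TRAF1 RNA falling before Tax protein does strengthens the case for downstream signaling.

Reporting: Until this is done, say that induction decreased through reduced signaling, reduced Tax or both.

Limits: Many Tax targets really do need NF-κB. These controls are not a validated protocol, the evidence comes from a few cell lines, and other laboratories report mixed results. Let step 1 decide whether it applies to yours.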